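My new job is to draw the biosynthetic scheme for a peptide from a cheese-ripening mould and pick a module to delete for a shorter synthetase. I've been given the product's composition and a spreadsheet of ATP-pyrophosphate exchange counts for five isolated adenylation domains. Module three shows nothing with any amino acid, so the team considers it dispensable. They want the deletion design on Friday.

These counts report only adenylation running backwards, so module three could be working unseen. I don't know how likely that is, but the deletion depends on it. I need hydroxylamine trapping across the whole panel, because it detects forward activation alone.

Each 300 µL tube gets 150 mM hydroxylamine, 75 mM Tris, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM domain, all at pH 8. After 16 hours at 30 °C, I add an equal volume of 10% ferric chloride hexahydrate with 3.3% trichloroacetic acid in 0.7 M HCl, centrifuge, and measure A540. Having subtracted each no-enzyme blank, I shortlist the highest reading convincingly above the substrate-free control.

Next I check loading by intact mass, with the module's phosphopantetheinylated thiolation domain attached, expecting amino acid mass minus 18.01 Da extra. Alongside magnesium, I allow just two equivalents or so of substrate and ATP, lest multiple residues disguise that increment.

If it loads, it belongs in my scheme. Two negative screens would still leave folding, boundaries and missing substrates open.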